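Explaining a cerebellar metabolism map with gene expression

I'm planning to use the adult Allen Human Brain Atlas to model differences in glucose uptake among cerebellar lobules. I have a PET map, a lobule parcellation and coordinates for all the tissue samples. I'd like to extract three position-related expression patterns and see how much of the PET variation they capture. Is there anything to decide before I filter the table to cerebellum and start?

The filter itself is a decision. With partial least squares (PLS), the samples you include determine the gene weights, so outside tissue affects the gradients within your region. For the cerebral cortex in this atlas, training on the whole brain explains myelination, aerobic glycolysis and the first expression principal component better than training on cortex alone. That benefit hasn't been established for a cerebellar target.

So run PLS twice, on all structures and on cerebellum alone, with matching preprocessing and three components each. Use expression as the predictors and the three coordinates as the responses. Score the samples, keep the cerebellar scores, and average them and the PET values by lobule. Regress uptake on each run's three gradients together.

You might wonder why outside samples help the cortex at all. Possibly they reveal developmental axes running through the whole brain. Or the larger sample and stronger differences in tissue makeup may stabilize the weights and favor myelin and metabolic genes. You don't have to resolve that to proceed. Pick the run that explains more variance in your PET map.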